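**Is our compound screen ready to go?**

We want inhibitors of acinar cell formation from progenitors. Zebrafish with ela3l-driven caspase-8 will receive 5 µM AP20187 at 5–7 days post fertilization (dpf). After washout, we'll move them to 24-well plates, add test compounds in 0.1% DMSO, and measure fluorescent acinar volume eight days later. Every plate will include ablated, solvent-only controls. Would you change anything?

**Best answer**

People will ask whether your compounds interfere with the activating drug, but you add them only after it has been washed out.

The assumption I'd examine is that a promoter makes every cell in a developing tissue vulnerable at once. Expression varies between cells, and those left untouched can replace the ones removed. Transfection teaches a related lesson about coverage: give cells three premixed plasmids and, for unknown reasons, many that express one don't detectably express them all. You find out only by scoring individual cells.

In your larvae, immature acinar cells probably turn on the caspase too late to be killed. About 6% of the tissue remains and soon proliferates. A compound that blocks progenitors could therefore look inactive, because survivors supply the volume. Your controls won't warn you, since partial and complete ablations both recover to about a quarter of normal by day 8.

Acinar tissue is still dividing rapidly at 5–7 dpf, even with ela3l strongly expressed, so move the same dose to 7–9 dpf, after proliferation drops. This removes virtually all acinar cells, and regrowth begins after a pause of about four days, apparently from ela3l-negative progenitors, though lineage tracing hasn't confirmed that. Before committing the library, run one plate with a nuclear reporter and 48-hour EdU labelling. Double-positive cells should be nearly absent through day 4.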